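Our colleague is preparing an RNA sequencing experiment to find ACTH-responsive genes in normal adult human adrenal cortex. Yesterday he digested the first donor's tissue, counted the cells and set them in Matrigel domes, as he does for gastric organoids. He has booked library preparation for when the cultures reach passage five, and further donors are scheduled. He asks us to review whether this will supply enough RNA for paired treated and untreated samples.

The domes put the RNA supply at risk. Adult adrenocortical cells tend to grow adherently in Matrigel, and he should expect to lose most at passaging. Unlike gastric stem cells, they have limited capacity to divide and form organoids by self-assembly, which gel probably restricts. He should grow them in suspension. Yesterday's cells may be worth releasing and replating, although rescue is uncertain.

For the remaining donors, he should proceed as follows.

1. Coat 24-well plates with 1.6% Pluronic F-127 in PBS for two hours at room temperature, then wash twice with PBS.
2. Mince the cortex and digest it in 1,000 U/mL collagenase I at 37°C for 30 minutes. Quench with 10% serum and filter at 70 µm.
3. Supplement advanced DMEM/F-12 with B27, GlutaMAX, HEPES, antimicrobials, 1.25 mM N-acetylcysteine, 10 mM nicotinamide, 500 nM A83-01 and 5 µM Y-27632. Add 200 ng/mL WNT3A, 500 ng/mL R-spondin1, 50 ng/mL EGF, 50 ng/mL FGF2, 25 ng/mL FGF7 and 100 ng/mL FGF10.
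4. Seed about 30,000 cells per well directly in this medium, with no matrix.
5. Feed every three days, keeping the aggregates. Floating organoids should appear within a week, and spreading on the plastic suggests faulty coating.
6. Divide cells recovered by cells seeded at each passage to set that donor's split ratio and timing.

He should also bring the booking forward to passage three at the latest. Growth slows markedly beyond it, so extra RNA must come from extra starting wells.

Before sequencing, he should confirm that ACTH raises cortisol and that lipid droplets are abundant. Most cells should stain for NR5A1 and CYP11B1, few for SULT2A1 and almost none for CHGA. His gene list will mainly describe fasciculata-like cells.

Support for suspension comes from one laboratory, and other matrices remain possible. He can test one on spare cells by comparing recovery after passaging.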